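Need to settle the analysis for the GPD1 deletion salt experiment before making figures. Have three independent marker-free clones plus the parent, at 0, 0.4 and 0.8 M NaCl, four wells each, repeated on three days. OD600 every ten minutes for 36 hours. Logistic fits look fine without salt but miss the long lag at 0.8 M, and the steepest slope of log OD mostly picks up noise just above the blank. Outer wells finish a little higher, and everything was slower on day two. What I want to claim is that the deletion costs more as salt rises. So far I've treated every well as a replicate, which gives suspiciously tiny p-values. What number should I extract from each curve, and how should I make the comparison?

Use the area under each blank-subtracted OD curve over the full 36 hours, which captures lag, rate and yield without fitting.

Average the four wells per strain, salt and day, then take logs to compare proportional costs. Fit genotype, categorical salt, their interaction and day, with random effects for strain, strain by salt and strain by day. The interaction tests your claim. Plot each clone's ratio to the parent against salt, with confidence intervals, noting that there is only one parent.

Check whether edge position tracks genotype or salt, and rerun without outer wells. If they're confounded, repeat with a randomised layout. To describe the delay separately, report time to a fixed OD well above the blank.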